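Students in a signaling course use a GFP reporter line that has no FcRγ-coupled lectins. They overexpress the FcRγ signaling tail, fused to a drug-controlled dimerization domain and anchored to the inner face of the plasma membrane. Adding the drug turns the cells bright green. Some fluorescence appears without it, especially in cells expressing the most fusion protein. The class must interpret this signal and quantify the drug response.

**When would such a baseline suggest recognition of the culture's glycans?**

It would when extra adaptor sensitizes a lectin that binds them. Prolonged culture with competing and control sugars then tests the idea.

**Does that apply here?**

No. The fusion lies inside the cell and has no lectin partner. Spontaneous signaling from overexpression is the reasonable reading, and sugar would have nothing to block.

**How should the class proceed?**

They should gate on comparable fusion expression, use vehicle-treated cells as the baseline and fit an ordinary dose-response curve.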